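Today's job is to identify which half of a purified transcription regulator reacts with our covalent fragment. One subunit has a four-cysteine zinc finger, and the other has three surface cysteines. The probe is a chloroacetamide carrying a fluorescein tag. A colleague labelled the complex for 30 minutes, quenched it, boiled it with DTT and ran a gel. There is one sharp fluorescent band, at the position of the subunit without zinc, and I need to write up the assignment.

My first question is whether the label could have moved before the gel was run. That is a real concern with rabeprazole-type probes, which react at zinc sites to leave an exchangeable disulfide. Free thiols can then release the label or pass it to a partner, so those experiments call for N-ethylmaleimide from the outset and only minutes of labelling.

Our probe is a chloroacetamide, however. It alkylates cysteine to give a stable thioether, which neighbouring thiols cannot exchange. The band's survival through boiling in DTT fits that chemistry. Labelling first and quenching afterwards was therefore the right order, and the fluorescent subunit is the one that reacted. Capping thiols beforehand would probably just block the surface cysteine I am trying to detect.

I will read the gel in the usual way. I will align the fluorescence scan with the total protein stain, confirm that both subunits were loaded, and check that the lane without probe is blank. Then I will report the subunit without zinc as the target under these conditions and suggest peptide mapping to locate the residue.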